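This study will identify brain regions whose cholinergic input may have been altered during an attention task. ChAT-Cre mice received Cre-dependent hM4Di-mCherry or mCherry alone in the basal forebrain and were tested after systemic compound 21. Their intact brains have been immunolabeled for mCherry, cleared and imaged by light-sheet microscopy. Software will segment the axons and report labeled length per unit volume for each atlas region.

The projection atlas will be built from the mCherry-only brains. Fusion brains will be used to describe receptor distribution. Whole-brain imaging cannot recover axons containing too little tagged receptor to detect, yet inhibition at their cell bodies may reduce their output. An atlas based on the fusion could therefore exaggerate selectivity.

We will first verify comparable serotype, promoter, titer, volume, coordinates and expression time. We will then compare cell-body counts and positions across basal forebrain nuclei. Only brains with identical labeling, clearing and acquisition procedures will be compared, using one segmentation pipeline.

Regions labeled by either construct will be classified as potentially affected, including those labeled only by free mCherry. Preferential targeting will be claimed only where both maps support it. No region will be classified as spared without acetylcholine release measurements with and without ligand.

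We will apply no correction factor to fusion densities. Evidence for underlabeling is qualitative and may not transfer between cell types, so we will show individual animals and consider expression and injection variability when interpreting differences.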